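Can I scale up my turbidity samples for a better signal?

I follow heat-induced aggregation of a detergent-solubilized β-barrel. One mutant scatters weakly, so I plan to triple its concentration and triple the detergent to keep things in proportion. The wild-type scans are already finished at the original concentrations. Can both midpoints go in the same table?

Rerun them at identical protein concentration, detergent concentration and heating rate. Tripling both ingredients can raise the midpoint by itself, apparently because the added detergent protects more than the added protein harms, even with micelles already plentiful. Your mutant could look tougher for that reason alone.

To choose the shared condition, scan a fivefold protein range at fixed detergent and an eightfold range at fixed ratio. Do both, because they can slope opposite ways and the evidence across proteins is thin. Then use a low concentration that gives both proteins complete, readable transitions.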